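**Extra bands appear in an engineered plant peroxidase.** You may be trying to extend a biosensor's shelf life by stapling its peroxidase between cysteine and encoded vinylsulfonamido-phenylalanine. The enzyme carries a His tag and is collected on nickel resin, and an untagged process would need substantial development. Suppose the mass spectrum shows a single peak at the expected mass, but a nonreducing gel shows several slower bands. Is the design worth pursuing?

It may be. In myoglobin, His-tagging and nickel purification can leave such stapled proteins as dimers and oligomers, disguising a good site. The evidence is slight and the cause unsettled, so treat this as a possibility to test in your peroxidase. The single mass peak neither excludes dimer nor proves stapling.

1. Run the eluate and the unstapled parent side by side on reducing and nonreducing SDS-PAGE. The parent shows which bands are unrelated to the staple.
2. If reduction removes the extra bands, they are disulfides. Adjust the redox conditions, taking care to preserve the enzyme's native disulfides.
3. If the bands remain, the electrophile on one chain may have reacted with a cysteine on another. Purify a fresh batch of the tagged enzyme by ion exchange, with an exchanger and pH suited to its isoelectric point and stability. Repeat the gels.
4. If that does not help, remove the tag and purify again. Should oligomers persist even then, isolate the monomer by gel filtration or change the electrophile or site.
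5. Treat a denatured sample with iodoacetamide and measure its mass. Vinylsulfonamide stapling causes no shift, whereas each free cysteine gains 57 Da. Treat the parent likewise to account for native cysteines.
6. If closure is incomplete and the enzyme tolerates it, try an overnight incubation near pH 8.5. Compare it with an untreated portion, since this might finish the staples or create more dimer.
7. If open chains remain, switch to chloroacetamido-phenylalanine at 2 mM in the expression culture before moving the site. Look for a 36 Da loss. It closes more completely at good myoglobin sites, though it does not rescue every design.

Stop troubleshooting as soon as you have fully stapled monomer, with or without a tag. Measure its stability and activity, and reject it if either is inadequate for the sensor.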